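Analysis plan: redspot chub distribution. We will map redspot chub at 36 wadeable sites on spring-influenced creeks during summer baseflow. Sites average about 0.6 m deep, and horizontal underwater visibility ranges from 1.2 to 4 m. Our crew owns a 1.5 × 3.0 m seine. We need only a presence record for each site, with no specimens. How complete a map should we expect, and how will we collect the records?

Seining alone would leave more occupied sites blank. In such creeks, snorkeling typically detects open-water minnows two to three times as often as a small seine, although in some regions the two find chub about equally often. Murkiness lowers detection for both, so it does not by itself favor the net. Snorkeling may keep its lead down to about 1 m visibility, on thin evidence. We will therefore snorkel wherever a horizontal Secchi reading exceeds 1 m. Because these creeks are new to us, we will also seine some sites, especially the murkiest.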